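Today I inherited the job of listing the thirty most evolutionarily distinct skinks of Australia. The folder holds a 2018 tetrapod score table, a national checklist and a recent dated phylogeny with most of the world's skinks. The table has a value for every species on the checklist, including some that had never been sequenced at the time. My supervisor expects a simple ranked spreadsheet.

Sorting would be easy, but a skink absent from the source tree must have had its score imputed. I shouldn't let that number compete directly with calculated ones. Nor should I write off the whole table, since values from an incomplete tree can stand up well.

Which rule filled the gaps? Taxon averages lean high and sharing leans low, but this table used a hybrid. That can be almost unbiased when species are missing at random, yet still inflate those actually lacking data. The evidence conflicts, so I need my own check for skinks.

I'll fix the newer tree's topology, restrict each missing species to its genus, and sample complete dated trees with PASTIS and MrBayes. Then I'll run picante's evol.distinct with type = "fair.proportion" on each and rank by the median. Australia gets filtered last, because pruning overseas relatives would raise local scores.

Finally, I'll calculate median log(old/new) for imputed and tree-derived entries separately, with positive values indicating inflation. If the runs prove unworkable, the imputed skinks go on a separate sheet until independent divergence dates settle their places.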